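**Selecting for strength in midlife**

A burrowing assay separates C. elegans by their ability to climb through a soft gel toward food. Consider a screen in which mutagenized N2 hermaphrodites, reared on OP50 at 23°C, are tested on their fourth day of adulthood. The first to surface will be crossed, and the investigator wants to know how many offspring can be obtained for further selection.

An estimate based only on adding males will set the attainable yield too low. Prior, short-lived exposure to FUdR, better known for preventing hatching, raises the number of progeny from Day 4 matings. Treat with 25 µM between 48 and 72 hours after egg preparation, return the animals to drug-free food, and supply Day 1 males after the assay. Check the benefit in the working strain by counting viable young from singly mated mothers, with and without treatment, under matched handling and abundant food. Use the pulse where offspring are limiting and its advantage is clear.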